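Uranyl can leave a bacterial culture's early growth rate, measured from its heat output, almost untouched while strongly altering a later phase. Even within one rate, changes in maximal speed and nutrient affinity can offset each other, so a single score misses the toxicity.

Trypanosome parasites fed carbon-13 acetate build it into fatty acids, yet total fatty acids show only natural background labeling. A big pool, partly taken from serum, probably drowns out the new molecules. Both summaries stay quiet while something inside them changes.

Exercise.

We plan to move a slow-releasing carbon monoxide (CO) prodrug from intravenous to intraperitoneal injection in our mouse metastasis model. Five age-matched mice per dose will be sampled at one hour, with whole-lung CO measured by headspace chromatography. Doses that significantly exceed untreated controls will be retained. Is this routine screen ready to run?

Solution. Total lung CO is another summary with several ingredients. The trypanosome case is the closer match, since nothing need cancel: endogenous CO resembles the existing fat, and released CO the new label. With about 8–9 pmol/mg already present and standard deviations of 1–2, a small addition will probably go unseen. We could wrongly declare the new route useless.

The retention rule must change first. Intravenous doses can be effective without measurably raising tissue CO, and we have no evidence that the assay predicts better for this route. Check tolerability in healthy mice, then give each dose or its CO-depleted product to about six tumor-bearing mice per group. Image weekly for two to four weeks, and retain the lowest tolerated dose that convincingly slows metastasis by a margin agreed in advance.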